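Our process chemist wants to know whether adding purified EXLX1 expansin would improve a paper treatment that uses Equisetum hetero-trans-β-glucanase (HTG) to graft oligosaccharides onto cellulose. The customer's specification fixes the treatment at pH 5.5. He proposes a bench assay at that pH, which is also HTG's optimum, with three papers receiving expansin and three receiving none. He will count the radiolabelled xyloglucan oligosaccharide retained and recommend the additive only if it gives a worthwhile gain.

A single pH is the right design for this question. It would be misleading if he were asking whether EXLX1 can help HTG at all, or choosing conditions for a new treatment. In vitro, the expansin helps most at pH 4.5 and moderately at 6–6.8, while its effect at 5.5 is insignificant. Here, however, the specification holds the treatment at 5.5, so a benefit elsewhere could never be used. He should expect little gain, and that would be a valid answer for this process.

The work can go ahead as follows.

1. Make a mock reaction and confirm that the complete mixture reads pH 5.5. Pick an HTG concentration and incubation period over which grafting stays linear.
2. Weigh out six 20 mg papers, pretreated as they would be in the process. Soak three in 20 µL each of phosphate-buffered saline holding 0.4 µg EXLX1, and three in the saline alone. Set up additional papers as inactivated-enzyme blanks.
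3. Start each reaction with 10 µL of a mixture of HTG, 1 kBq labelled oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate. This brings the expansin to 0.013 mg/mL.
4. Hold at 22°C for the chosen period, at most 24 hours, then add formic acid.
5. Transfer to alkali-resistant vessels and, with the face protected, wash in 6 M NaOH at 20°C for 12 hours and at 100°C for one hour.
6. Leave the papers in running water overnight, then dry them, count them and deduct the blanks.
7. State the difference and ratio between the two groups, with their uncertainty, as results for pH 5.5.

The plan is approved without additional pH values. Unless the gain clearly exceeds the replicate variation and covers the cost of the protein, he should leave EXLX1 out of the treatment.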